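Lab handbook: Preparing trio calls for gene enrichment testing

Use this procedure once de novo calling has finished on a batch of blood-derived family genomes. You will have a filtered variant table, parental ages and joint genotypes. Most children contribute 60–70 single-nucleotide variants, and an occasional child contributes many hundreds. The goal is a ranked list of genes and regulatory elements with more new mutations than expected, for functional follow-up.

1. Flag excessive counts before pooling. Regress count on both parental ages with an identity-link negative binomial model, and test studentized residuals at P < 0.05/N (t distribution, N − 3 degrees of freedom, N trios). This allows for ordinary age effects.
2. Plot each flagged child's calls by coordinate. Never skip this step. A deletion in a parent's dominant blood clone hides transmitted alleles, so inherited variants pass filters as new. They fall in one region, whose genes could falsely top your ranking.
3. At any cluster, compare each parent's heterozygous-to-homozygous ratio with other samples. Lost heterozygosity with occasional alternate reads identifies the parent. Settle doubts with another tissue from that parent, because retesting the child only confirms that the variants exist.
4. Mask the region and recount. An age-appropriate remainder means nothing suggests a raised germline rate.
5. Exclude artifactual and poor-quality trios and refit, because extreme counts hide smaller outliers.
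6. Investigate remaining genome-wide excesses separately, since a regional deletion cannot explain them. Then run the enrichment test.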